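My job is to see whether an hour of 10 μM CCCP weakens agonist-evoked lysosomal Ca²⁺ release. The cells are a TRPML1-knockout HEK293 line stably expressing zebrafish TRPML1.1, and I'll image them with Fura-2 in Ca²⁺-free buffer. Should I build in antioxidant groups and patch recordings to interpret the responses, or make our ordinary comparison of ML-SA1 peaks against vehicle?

I'd be stressing cells and then reading release through a channel that the stress might regulate. If gating improves as supply falls, the peak can rise and disguise the loss. Mammalian TRPML1 behaves this way even when overexpressed: sustained oxidant exposure can lower the GPN response and raise the ML-SA1 peak, probably because a tonically active channel leaks Ca²⁺ but also responds more strongly.

All of that depends on a channel that senses oxidants. Zebrafish TRPML1.1 responds to agonists but not to oxidants, and the knockout leaves no human TRPML1 alongside it. The extra experiments would be looking for sensitization that this channel lacks. I'll make the ordinary comparison, subtracting baselines and dividing treated peaks by vehicle peaks, and take a ratio below one to mean weaker release.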